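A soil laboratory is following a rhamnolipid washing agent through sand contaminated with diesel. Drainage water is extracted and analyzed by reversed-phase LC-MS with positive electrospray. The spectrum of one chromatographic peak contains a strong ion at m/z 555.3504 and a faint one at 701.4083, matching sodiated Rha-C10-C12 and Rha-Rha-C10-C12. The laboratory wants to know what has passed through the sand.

Most people would call 701 the parent and 555 its fragment. But ionization follows separation, so any source product inherits its precursor's elution profile. Electrospray removes rhamnose (146.0579 Da) and apparently also adds it. Identical profiles therefore imply one compound without identifying the parent, provided the gradient resolves genuine pairs.

Overlay both traces. If weak 701 tracks 555 exactly, with no earlier peak, provisionally assign the mono-rhamnolipid and flag 701 as an artifact. Evidence for addition is limited, so compare retention with both standards and test whether similarly concentrated pure mono-rhamnolipid generates 701.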